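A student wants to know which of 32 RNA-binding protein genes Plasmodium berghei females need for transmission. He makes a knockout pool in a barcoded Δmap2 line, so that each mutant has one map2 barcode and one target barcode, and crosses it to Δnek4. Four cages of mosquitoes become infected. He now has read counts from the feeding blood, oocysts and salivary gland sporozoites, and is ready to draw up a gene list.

Question 1. What should he calculate before scoring any gene?

He should test his female donor by dividing map2 reads by map2 plus target reads, separately for each cage and stage. Inheritance alone gives 50% throughout, and the blood replicates provide the benchmark for scatter. Checking only blood would miss any cost arising after fertilization. With Δmap2, he should anticipate a steady half in blood but smaller, widely scattered shares in both mosquito samples. That expectation rests on little evidence, so his own counts must establish the size of the effect.

Question 2. What would a falling share mean, and could normalization repair it?

Losing whole oocysts removes both barcodes equally. A falling share instead suggests that meiotic products inheriting Δmap2 replicate or survive poorly, perhaps during sporozoite development. For unlinked loci and relative success v, the share is 2v/(1 + 3v), so a purely illustrative v of 0.5 gives 40%. Omitting background reads from the denominator stops targets from looking artificially abundant, but interactions between mutations remain. His hits would be provisional, and he should change donors.

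Question 3. How should he run the replacement screen?

He should choose Δhap2 and apply the same test in a pilot extending to glands. Blood sampling starts on day 5 after transfection, once selection has worked, with midguts taken about 12 days and glands 21 days after feeding. A bottleneck near 20 oocysts per mosquito calls for roughly 30 mutants, four replicates of about 50 mosquitoes and minimal mouse passage. Mutants starting below about 1% are unreliable.

He then compares each target's fraction of target reads with that in the corresponding feed. Known transmission mutants should decline, a pool in wild-type parasites checks for interactions in blood, and clonal knockouts confirm hits. An unchanged barcode may reflect rescue by the male allele, while failure to form sporozoites may show only in glands.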